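A detector cannot tell you where its signal came from. Whatever the sample contributes at the same position is added to your target. Take NMR of fecal extracts, where peak area gives concentration. Beneath beautifully sharp peaks can lie a broad swell, probably from leftover large molecules, which differs between samples. Integrate the peak and you collect the swell too, perhaps inventing a difference between groups.

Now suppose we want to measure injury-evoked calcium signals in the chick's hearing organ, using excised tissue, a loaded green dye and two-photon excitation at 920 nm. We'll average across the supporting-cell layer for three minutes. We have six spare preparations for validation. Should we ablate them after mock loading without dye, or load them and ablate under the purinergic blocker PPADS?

Notice that we are again summing over a window with something else in it. The dye is our peak, and the tissue's own light is the swell. If injury raises that light, we overestimate calcium. The chemist can filter out the background, but we can hardly filter out the epithelium.

Wouldn't the blocker tell them apart? Here you need a fact from the mouse. Its damaged cochlear epithelium can brighten without indicator, probably as cells shrink. The brightening lasts about a minute, just like the calcium response, and PPADS reduces it. Neither the clock nor the drug separates them.

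For the chick this is a suspicion, and the dye-free preparations test it. Use all six, since the effect may be intermittent. Match age, position, depth, power, gain and lesion size. Then accept as calcium the brightening that follows loaded cells and clearly exceeds the dye-free ΔF.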